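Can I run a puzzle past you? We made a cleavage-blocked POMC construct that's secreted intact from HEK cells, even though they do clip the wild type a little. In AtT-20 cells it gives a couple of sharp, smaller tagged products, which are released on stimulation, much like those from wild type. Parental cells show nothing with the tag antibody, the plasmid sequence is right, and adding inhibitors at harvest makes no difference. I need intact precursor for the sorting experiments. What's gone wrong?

Most likely AtT-20 cells are cutting at sites you haven't blocked, since a mutant that stays intact in one line can be processed by another's proteases. They have PC1/3 and secretory granules, which HEK cells essentially lack, and POMC has several dibasic sites. Your mutation probably stopped the minor furin-type clipping in HEK cells while leaving PC1/3 other options. Stimulated release of the products points to cleavage in the regulated pathway, which also explains why inhibitors at harvest do nothing.

Check the construct against every basic pair and Arg-X-X-Arg motif in POMC, then use the fragment sizes and tag position to locate the cuts. Run mutant and wild type side by side on a Tricine gel. Shifted bands suggest a neighbouring site, while matching bands suggest an untouched site, an inadequate substitution or a backup site too close to resolve. Swapping one basic residue for another can leave a site cleavable, so replace both with nonbasic residues. If the mapping is ambiguous, immunoprecipitate the products for mass spectrometry.

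If cleavage persists, knock out PC1/3 in AtT-20 cells, or try PC12 cells, which have granules but very little PC1/3 or PC2. Whichever you use, blot its medium to confirm that the precursor stays intact. Avoid neutralising granule pH to block cleavage, as that disrupts sorting too.

Encouragingly, at least the tagged portion is reaching granules. Dibasic sites can contribute to sorting, though, so confirm that the new version still shows stimulated release, ideally comparing it with wild type in the protease-deficient cells.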